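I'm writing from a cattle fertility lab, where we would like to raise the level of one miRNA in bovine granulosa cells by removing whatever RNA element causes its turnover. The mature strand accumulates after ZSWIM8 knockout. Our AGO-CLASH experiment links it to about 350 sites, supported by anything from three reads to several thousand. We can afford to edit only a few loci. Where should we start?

A chimera forms when a miRNA is ligated to an RNA held in the same AGO. Its frequency therefore depends on transcript supply, occupancy and ligation, and says little about the extensive 3′ pairing that usually provokes degradation. Your three-read sites are still contenders.

Predict duplexes after padding peaks upstream by roughly 10 bases. A qualifying site lies in a UTR or noncoding transcript, matches the seed perfectly, has no more than seven successive mismatches beyond it, and pairs at least six successive bases among the miRNA's last 13. Both paired blocks need positive vertebrate phyloP, which may mean mapping to human coordinates.

Now calculate hybridization energy using just the miRNA's 3′ portion, and pursue the three most negative expressed sites. Reports on this strategy are mixed, so check it on cattle counterparts of known triggers. It will overlook cattle-specific ones.

Edit a site only when two CRISPRi guides lift the miRNA and leave its passenger flat. If ZSWIM8 loss lifts it further in the deletion cells, suspect an additional trigger.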